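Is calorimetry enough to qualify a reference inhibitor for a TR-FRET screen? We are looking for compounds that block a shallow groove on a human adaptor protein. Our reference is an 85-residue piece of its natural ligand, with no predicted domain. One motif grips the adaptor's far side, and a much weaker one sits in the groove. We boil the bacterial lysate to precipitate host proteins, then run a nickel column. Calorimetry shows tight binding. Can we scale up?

Check the groove first. Even without a domain, local structure may position the two motifs, and cooling may not restore what boiling disrupted. The strong motif would still bind in the calorimeter while the groove stood largely empty.

Make a batch by cold lysozyme lysis, avoiding heat, urea and guanidine through to storage. Prepare a weak-motif deletion and an inactive-anchor mutant alongside it, and measure all of them by calorimetry.

Then titrate the boiled and unheated batches in TR-FRET against a tracer that binds only the groove. Measure the tracer's Kd with that adaptor batch, and fit competition constants with a model that allows for depletion. If the motifs cooperate well, the competition constant should approach the calorimetric Kd, and the deletion should bind more weakly.

If boiling hurts competition much more than overall binding, and intact mass excludes clipping, scale up the unheated route. Similar losses in both suggest less active protein. The evidence for this effect comes from one protein pair, so let your own comparison decide whether boiling is acceptable.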